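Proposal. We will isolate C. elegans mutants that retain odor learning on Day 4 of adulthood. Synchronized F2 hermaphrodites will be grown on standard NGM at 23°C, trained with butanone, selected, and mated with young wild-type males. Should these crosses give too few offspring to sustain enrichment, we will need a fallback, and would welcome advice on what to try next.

Review. The vulnerable step is propagation from individuals that have aged before being chosen. Poor breeding at such a step removes good candidates along with bad, while choosing earlier sacrifices the trait of interest. Here, sparse broods would lose learning mutants, and retreating to Day 2 could miss the decline altogether.

I would keep the age and the males, and change the mothers' earlier treatment. FUdR, although used to suppress progeny, can increase the yield of Day 4 matings when given only briefly. This effect is unexplained and rests on little evidence, so propose a wild-type pilot counting viable offspring with and without the drug, each with and without males. Confirm that learning still declines after treatment.

Specify 25 µM from 48 to 72 hours after egg preparation, followed by washing onto seeded, drug-free plates. Select at 144 hours without azide, and mate the pooled animals with Day 1 males.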